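Cloud-point extraction is meant to gather drugs from plasma into a small layer of detergent. At high salt concentrations, that layer can lie between two watery ones. Pouring off the top leaves the bottom to be measured as extract, inflating its volume. In general, whatever a separation leaves behind gets counted under the name of the wanted material.

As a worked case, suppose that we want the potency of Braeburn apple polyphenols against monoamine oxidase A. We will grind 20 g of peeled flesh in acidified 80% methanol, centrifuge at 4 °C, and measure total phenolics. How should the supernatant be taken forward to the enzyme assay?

Centrifuging, like decanting, removes only the obvious unwanted material. Here the overlooked remainder is thaumatin-like protein, which persists in substantial amounts. Because the protein fraction itself inhibits monoamine oxidase A, direct testing would assign polyphenols more than their share.

Unlike a watery layer, dissolved protein cannot be seen or drawn off with a syringe. Reveal it by running extract from 20–35 mg of flesh on a reducing gel, expecting a Coomassie band near 33 kDa. Separate it by non-denaturing gel filtration, and keep collecting after one column volume, since polyphenols lag. Check the pools by gel, determine their phenolics again, and assay them beside the protein fraction and starting extract.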